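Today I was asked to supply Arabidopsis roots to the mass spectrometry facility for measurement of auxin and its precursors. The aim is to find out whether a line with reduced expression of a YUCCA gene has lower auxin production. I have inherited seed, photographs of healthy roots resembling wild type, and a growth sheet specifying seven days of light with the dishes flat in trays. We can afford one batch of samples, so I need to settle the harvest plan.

My biggest decision is how to grow the tissue. Following the sheet could spend our only batch on conditions where a mild shortage barely shows. Even wei8 looks fairly normal that way, whereas vertical plates given three dark days and then four continuously lit days bring out wandering roots and degenerating meristems.

I will pilot that upright schedule at about 22°C, with wild type, wei8 and our line sharing plates. I will photograph them untouched, divide downward base-to-tip distance by root length, and check meristems on the confocal with propidium iodide. If wei8 hardly differs from wild type, I will try other combinations of orientation and lighting and keep the most discriminating one.

Then I will grow fresh replicates of all three genotypes identically, weigh and snap-freeze unstained roots, and record orientation and light history for each tube.

I need the pilot because the vertical effect rests mostly on images of one mutant. Our line may behave differently, and appearance alone cannot tell me how much its auxin level changes.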